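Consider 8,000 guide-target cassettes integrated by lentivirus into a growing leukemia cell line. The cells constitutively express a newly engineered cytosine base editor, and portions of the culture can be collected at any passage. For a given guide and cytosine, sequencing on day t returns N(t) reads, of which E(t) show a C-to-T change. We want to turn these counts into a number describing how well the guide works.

Reads sample the cells present at harvest. In a simple model,

E(t)/N(t) ≈ q × a(t) × p(t),

where q is the fraction of cassettes correctly paired after lentiviral recombination, a(t) is the share of cells with active editor, and p(t) is the edited fraction among active, correctly paired cells.

Permanent edits make p(t) rise, which seems to favor the latest harvest. But if active cells have a growth rate lower by s, then

a(t) = a(0)exp(−st) / [a(0)exp(−st) + 1 − a(0)].

The product can therefore rise, flatten and fall. Cell number appears nowhere, so greater coverage cannot remove the decline. Differences in s between cultures also compound, separating replicates. Toxicity remains an unproven explanation, but deterioration can appear from about three weeks. The procedure follows from this shape.

1. Since s is unknown, measure the curve. Infect at least two independent replicates at roughly 800 cells per construct. Center collection on days 10, 14 and 17, with days 3, 6, 21 and 27 revealing the rise and any fall.
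2. Since small denominators give noisy ratios, require 100 or more reads per guide in each sample compared.
3. Locate the flat top, which matters most. Plot mean editing at protospacer positions 4–8, and correlate replicates at each position and days with one another. Accept consecutive, mutually consistent days near the maximum. Reject later days once editing or agreement declines.
4. Accepted days estimate nearly the same proportion, so calculate ΣE/ΣN for each guide and position. They share a culture's history, so this yields one value per replicate.
5. Compare replicates again before merging. Correlation ignores scale, so examine mean squared differences as well.
6. Obtain q by sequencing guides with their targets in an early sample. Efficiency is then ΣE/(ΣN × q).

Transiently transfecting editor into library cells and harvesting about three days later offers a check with little time for competition.

The model does not fix the dates. Days 10–17 come from one cell line, and later harvests that stay stable should be kept. These dates are untested for adenine or inducible editors and do not apply to transient delivery.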